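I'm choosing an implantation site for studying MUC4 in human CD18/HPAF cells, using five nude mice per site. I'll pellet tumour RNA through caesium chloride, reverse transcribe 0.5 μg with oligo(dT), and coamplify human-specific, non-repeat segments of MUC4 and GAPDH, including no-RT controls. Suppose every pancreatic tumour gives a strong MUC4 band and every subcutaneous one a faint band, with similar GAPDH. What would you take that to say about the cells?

My first reading would be that the cells carry considerably more MUC4 mRNA when they grow in the pancreas than under the skin. The same line went into both sites, GAPDH is similar, and five mice against five separate without overlap.

What could undo that is the host tissue in each tumour. If pancreatic tumours brought along more mouse cells expressing Muc4, could the strong band be theirs? The primers would have to amplify the mouse transcript efficiently, and yours are human-specific. Normal pancreas also expresses little or no Muc4, so it would be a poor source even with some cross-priming. Mouse RNA will take up part of your 0.5 μg, but it dilutes human MUC4 and human GAPDH equally, leaving their ratio alone. Host tissue therefore doesn't explain the pattern.

With blank no-RT lanes, I'd accept the difference as real, describing it as strong versus faint because endpoint bands won't give an accurate fold change. If you want to know whether expression rose in the pancreas or fell under the skin, run RNA from the cultured cells alongside.

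So the first reading holds. MUC4 transcript levels in these human cells depend on where they grow, and the pancreas is the site to choose for studying tumours that express it strongly.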